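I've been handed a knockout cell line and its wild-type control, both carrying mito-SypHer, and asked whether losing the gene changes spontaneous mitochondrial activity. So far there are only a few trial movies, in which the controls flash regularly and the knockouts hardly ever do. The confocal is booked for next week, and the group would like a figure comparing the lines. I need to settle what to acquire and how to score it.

Above all, I need to find events in a membrane potential channel recorded alongside SypHer. A flash is the matrix turning alkaline in response to a brief depolarization. These quiet knockouts could be depolarizing as often as ever, and no amount of pH calibration would tell me.

I'll load TMRM, starting at 20 nM for fibroblasts or 4 nM for HeLa, and acquire with 488 and 561 nm excitation together, at 37°C and at least one frame per second. Both lines need polarized mitochondria, adequate dye signal and a responsive probe in the matrix.

With SypHer hidden, I'll mark sudden, reversible TMRM losses, counting each synchronous region once. There is no universal threshold, so mine will come from baseline noise. Then I'll open SypHer to exclude focus shifts and look for a rise above noise in the same spot, starting within about a frame. Flashes usually peak in two seconds and last eight. Potential may recover later, so only onsets must match.

Each cell gets two numbers: depolarizations per minute, and coupling, the share of those drops that flashed. An eventless cell gets zero frequency and no coupling value. I want roughly 60–200 drops per line over at least three experiments. I'll compare the numbers separately, since frequency speaks to initiation and coupling to the pH response.

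If the knockout differs, I'll put the protein back and measure both again, accepting that rescue may be partial. I'll also check cell health, because apoptotic stress lowers coupling even before cytochrome c escapes. Low coupling would only mean that I detected no pH response to many drops. It wouldn't establish a fusion defect or any other mechanism.

Reports from different groups are mixed, so I should test this on our cells first. Untreated wild type ought to flash with about nine drops in ten or more.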